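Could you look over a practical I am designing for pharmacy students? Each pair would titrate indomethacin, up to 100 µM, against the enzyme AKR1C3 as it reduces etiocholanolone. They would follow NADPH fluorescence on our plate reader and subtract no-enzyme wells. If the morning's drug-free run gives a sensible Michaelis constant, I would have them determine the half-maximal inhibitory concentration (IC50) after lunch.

The morning will work, but the afternoon needs a different measurement. With this enzyme, steroid and drug, some no-enzyme wells lose fluorescence faster than the reactions, chiefly at high doses. Subtraction leaves impossible activities and no IC50.

Have students quench reactions, blanks and solvent controls with cold acetonitrile while turnover is still linear. Add methyltestosterone as internal standard, extract, silylate, and measure the product, 5β-androstane-3α,17β-diol, by gas chromatography–mass spectrometry. They can then fit percent of control product against log dose. Schedule a second session for that analysis.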